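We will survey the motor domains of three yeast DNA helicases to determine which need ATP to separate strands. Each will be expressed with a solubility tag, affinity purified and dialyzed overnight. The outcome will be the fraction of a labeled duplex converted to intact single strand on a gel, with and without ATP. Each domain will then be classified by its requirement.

Classifying from the first gel could mislabel an ATP-dependent domain as independent. The tagged phage Gp80 core unwinds without added ATP in vitro until it is dialyzed beyond the usual night, possibly because it retains nucleotide. Whether yeast domains do so is unknown. For any domain active without ATP, we will redialyze half, guided loosely by A260/A280 falling from about 1 to 0.6, and keep half equally cold. We will assay equal concentrations with and without 4 mM ATP. Persistent activity will prompt longer dialysis and further testing. Domains that now unwind only with ATP will be classified as dependent.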